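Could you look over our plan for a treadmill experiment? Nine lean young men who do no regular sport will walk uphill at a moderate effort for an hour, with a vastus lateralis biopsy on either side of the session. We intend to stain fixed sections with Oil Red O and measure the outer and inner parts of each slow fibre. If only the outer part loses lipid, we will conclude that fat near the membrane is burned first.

Replace the Oil Red O with BODIPY 493/503. Oil Red O assigns more of the lipid to the fibre edge, and it may show loss only there when BODIPY shows the interior falling too. Your expected result could therefore depend on the stain. BODIPY picks up more droplets and quantifies lipid more repeatably.

Stain paired sections together, image within a day, and measure percentage stained area in a 5 µm border and the interior. Conclude that the border is used preferentially only if the BODIPY data show a region-by-time interaction in that direction.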